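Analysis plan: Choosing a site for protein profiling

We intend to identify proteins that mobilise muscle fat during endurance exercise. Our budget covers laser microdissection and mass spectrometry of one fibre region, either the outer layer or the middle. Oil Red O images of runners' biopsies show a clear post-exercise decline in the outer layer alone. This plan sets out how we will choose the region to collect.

Collection will wait until the site of depletion is confirmed. Oil Red O can make fibre-wide loss appear peripheral, even reproducibly, so we could discard an equally active region. We will stain spare paired sections with BODIPY 493/503, calculate 100 × stained area / region area, and test the region-by-time interaction. If both regions lose similar proportions, we will not treat the outer layer as the preferred site. BODIPY has limited validation, so electron microscopy will arbitrate doubtful results. Without confirmation, we will sample whole fibres and make no regional claim.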